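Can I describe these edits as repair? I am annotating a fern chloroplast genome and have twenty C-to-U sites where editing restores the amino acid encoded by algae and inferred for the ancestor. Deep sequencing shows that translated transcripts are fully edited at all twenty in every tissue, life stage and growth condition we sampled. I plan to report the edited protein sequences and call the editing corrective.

Yes, that reading is reasonable. Ancestry misleads when editing supplies two protein variants, because a useful mixture and simple compensation can both restore an old residue. Such cases need a test of whether the expected genomic replacements occurred. Your translated transcripts are fully edited throughout, so there is no mixture to explain. Annotate the edits, translate the edited sequences and describe them as corrective. Labs disagree about the value of partial recoding in cephalopods, so check editing levels and sensitivity to species sampling before extending your interpretation to other systems.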